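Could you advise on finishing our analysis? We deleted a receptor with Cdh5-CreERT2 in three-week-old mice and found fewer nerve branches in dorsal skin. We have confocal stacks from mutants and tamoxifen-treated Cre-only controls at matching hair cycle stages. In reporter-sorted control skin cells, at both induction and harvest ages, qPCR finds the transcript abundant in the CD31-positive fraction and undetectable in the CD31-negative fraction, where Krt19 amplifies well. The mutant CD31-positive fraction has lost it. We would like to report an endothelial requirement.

Your endothelial interpretation is reasonable, and I would go ahead with it. Nerve phenotypes from this driver become ambiguous when the gene is also expressed in other cells it recombines, particularly the VE-cadherin-positive perineurium around nerve bundles. Those cells fall in your reporter-positive, CD31-negative fraction, which has no detectable receptor transcript at either age. They have no expression to lose, so there is no call to breed a second driver.

Finish with the ordinary analysis. Code the stacks so that the scorer cannot see genotype, and sample the same skin region and depth throughout. Trace the nerves, divide branch points by traced length, and average the fields to give one value per mouse. Compare genotypes using the animal as the replicate, and report the difference with its confidence interval.

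Measure vessel density and morphology as well, since the nerves could be responding to an altered blood supply. Put the qPCR beside the branching figure, and state that the receptor is required in endothelial cells for normal cutaneous nerve branching.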